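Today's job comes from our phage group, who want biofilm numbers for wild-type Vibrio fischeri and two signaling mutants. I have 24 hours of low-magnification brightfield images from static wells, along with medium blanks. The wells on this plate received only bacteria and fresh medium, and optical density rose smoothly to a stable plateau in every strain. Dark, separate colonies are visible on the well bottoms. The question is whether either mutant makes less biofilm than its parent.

Can I take dark colonies as biofilm here? That reading becomes risky after substantial lysis, when strains short of matrix can gather into large aggregates that inflate their scores. In an infected plate, I would use a phage-treated matrix-null strain to learn which objects to exclude. But these wells held only bacteria and fresh medium, and the cultures grew without a crash. The cause of that problem is absent, so ordinary segmentation is appropriate.

I will invert the images, correct the background, blur lightly, and choose one threshold that leaves the blanks empty while capturing faint colonies. After cleaning isolated pixels from the mask, I will sum the inverted intensity inside it for each well and time point. A look at early and late overlays will tell me whether the outlines follow the colonies.

Large colonies stay in the count, since an upper size limit could only cost me real biofilm here. Then I will plot the curves and compare each mutant with the parent, treating independent cultures as the replicates.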